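When you quantify related protein variants by sandwich ELISA, a shared standard can misread one severalfold, even though each antibody alone binds both well. With capture antibody 875 and detector 876, purified insect-cell ancestral spike reads about fourfold low against a Beta spike standard, and mixtures read roughly half their total. Trusting such numbers could send you troubleshooting expression or scaling up production unnecessarily.

This capture antibody changes a distant spike domain in both variants, which may hinder detection more in one. Alternatively, the variants or lots may differ in epitope exposure, glycosylation or integrity regardless of capture. Tight replicates, dilution linearity and parallel curves cannot exclude the bias, because a constant response factor preserves all three.

Expect the error with this pair and these variants. Its reach to other pairs and proteins isn't established, so compare your variants before sharing a standard.

1. Obtain intact, purified material resembling your samples, and measure its concentration independently, for example by A280. Heat damage also lowers spike readings.
2. Run duplicate dilution series of every variant on one plate.
3. Calculate r = apparent concentration against the shared standard / known concentration.

If r stays within your tolerance of one, share the standard. Otherwise, use separate standards and confirm recovery with another preparation of known concentration. When r is constant across dilutions and preparations, you can correct earlier single-variant readings by dividing by r. One standard is also fine for ranking similarly prepared and stored samples of the same variant, or taking their ratios when curves are parallel.

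Mixtures also need variant-specific detection. To measure Beta alongside ancestral spike, mask the captured ancestral protein with antibody 879 before adding detector 876. With one to two parts ancestral spike per part Beta, this removes a roughly 20–40% overestimate and gives essentially complete Beta recovery. A mixed standard with known Beta content then works too. One way to measure the ancestral component is detector 886 with an ancestral standard.

Some detectors escape blocking, so test new combinations through the whole capture, antigen, blocker and detector series. Biolayer interferometry with each at 20 µg/mL is one way. Confirm that the unwanted variant alone reads blank and that known mixtures give the expected recovery across your working range.

Before changing production or explaining a difference between variants biologically, calibrate each variant against its own independently quantified standard, prepared like your samples.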